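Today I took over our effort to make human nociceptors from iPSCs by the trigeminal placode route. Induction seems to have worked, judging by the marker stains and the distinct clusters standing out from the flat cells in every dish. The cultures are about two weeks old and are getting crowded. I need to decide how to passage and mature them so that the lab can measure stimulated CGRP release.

Ordinarily I would pick the clusters for purity, but that would cost me the very peptide I need. Separated from the flat cells, placodes shift toward a non-peptidergic fate, probably because they lose a supporting signal. I should accept mixed wells and avoid cleaning them up later.

Around day 15, then, I'll take the complete culture gently to single cells with Accutase and put 200,000 cells on each square centimeter of Matrigel-coated surface, flat cells included in the count. I'll feed them medium with 2 µM forskolin, 20 ng/mL BDNF, 0.2 mM ascorbic acid, N2 and B27 without vitamin A. Pairing Matrigel with forskolin should help them survive the move.

There isn't much evidence behind this yet, so I'll verify it in our line. From day 55, I'll look for CGRP in the neurons and compare ELISA readings after 24 hours in inflammatory soup or vehicle, with identical forskolin. A severalfold rise that sumatriptan suppresses would tell me the cultures are ready to use.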